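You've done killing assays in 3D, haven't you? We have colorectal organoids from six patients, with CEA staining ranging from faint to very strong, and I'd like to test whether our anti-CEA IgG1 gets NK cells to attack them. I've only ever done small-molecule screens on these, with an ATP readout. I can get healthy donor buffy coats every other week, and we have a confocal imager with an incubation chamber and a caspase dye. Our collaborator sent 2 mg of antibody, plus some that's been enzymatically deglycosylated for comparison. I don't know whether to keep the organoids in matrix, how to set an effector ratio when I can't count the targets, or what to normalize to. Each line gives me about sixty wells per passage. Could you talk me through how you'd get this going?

I haven't done bench work myself, but I'd pilot your highest and lowest CEA lines by imaging, since NK cells contribute ATP.

- Release organoids cold and replate on a thin matrix coat, because domes impede NK entry.
- Dissociate and count a spare aliquot, then add dye-labeled, overnight-rested NK cells at 5:1.
- Test both antibodies at 0.001, 0.01, 0.1, 1 and 10 µg/ml, plus isotype and no-antibody controls. Duplicates with two donors take 48 wells.
- Use the remaining twelve for untreated, each antibody alone and staurosporine.
- Image every two hours for 24 hours. Measure the caspase-positive fraction of organoid area, masking NK cells, and subtract each donor's no-antibody value per line.

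Don't subtract the deglycosylated antibody as background. Donor NK cells are sensitive enough that it may still kill at high doses, especially on CEA-rich lines, so compare whole curves.

Confirm deglycosylation by mass spectrometry, and freeze spare NK cells so all six lines meet the same donors.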